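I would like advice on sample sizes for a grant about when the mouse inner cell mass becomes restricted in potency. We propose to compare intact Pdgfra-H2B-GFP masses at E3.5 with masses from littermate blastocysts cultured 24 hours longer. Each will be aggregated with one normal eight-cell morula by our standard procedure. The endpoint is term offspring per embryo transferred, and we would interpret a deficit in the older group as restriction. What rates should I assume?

The yield from a late inner cell mass depends on which face meets the host. Epiblast contact leaves its endoderm on the exterior, making an abnormal blastocyst that can implant but cannot finish gestation. Your standard procedure could therefore produce a deficit that says little about potency, and more embryos would not remove that bias.

Write positioning into the proposal. Under a fluorescence stereomicroscope, rotate each older mass until its GFP-positive endoderm rests on the blastomeres, and confirm that it stays there. Pair the E3.5 masses in the ordinary way.

For planning, assume that about nine in ten positioned late aggregates become normal blastocysts, that about three in ten transferred implant, and that nearly all of those become fetuses. For E3.5 donors, assume about three fetuses or newborns per ten transferred. Similar implantation rates would not show equal potency, since misplaced aggregates implant equally well.

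Base your sample size on a rate near 30% and the smallest drop that interests you, and test for restriction using only late aggregates assembled with the endoderm inward.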